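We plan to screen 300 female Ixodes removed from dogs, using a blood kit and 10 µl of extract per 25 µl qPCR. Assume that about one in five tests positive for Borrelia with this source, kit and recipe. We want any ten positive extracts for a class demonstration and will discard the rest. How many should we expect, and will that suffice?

A large dose of extract brings other substances that can suppress a reaction, much as small solutes in plasma restrain its digestion by a protease. With host-collected ticks, even flat ones, a target can fail completely in some extracts. Laboratories report this inconsistently, so anyone estimating prevalence should use about 2 µl and check it by counting spike failures per target across dozens of extracts.

That error changes an answer only when the missed infections matter. You need just ten positives and will conclude nothing from the negatives. Inhibition cannot create a positive, and your one-in-five yield already includes any losses at 10 µl.

Expect roughly 60 positive extracts, comfortably more than you need. Run your usual recipe with its ordinary controls and keep any ten.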